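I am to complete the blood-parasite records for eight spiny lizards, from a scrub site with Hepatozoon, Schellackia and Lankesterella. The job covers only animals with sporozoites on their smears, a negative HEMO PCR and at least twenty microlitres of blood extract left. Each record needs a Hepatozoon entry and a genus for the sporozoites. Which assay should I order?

Sequencing one HepF300/HepR900 product would be customary. I hesitate because a single copying step can enrich one member of a mixture until another seems absent. These primers do that, favouring eimeriorinids such as Schellackia and hiding Hepatozoon behind a clean trace.

But the mistake requires that trace to be my evidence against Hepatozoon. These animals qualify only after a negative hemogregarine-specific PCR, which is the independent test that supports "not detected". What remains is to name an eimeriorinid, and such a read is good evidence of its genus.

I will amplify with HepF300/HepR900, sequence directly, enter the genus obtained, and copy the Hepatozoon entry from the HEMO result.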